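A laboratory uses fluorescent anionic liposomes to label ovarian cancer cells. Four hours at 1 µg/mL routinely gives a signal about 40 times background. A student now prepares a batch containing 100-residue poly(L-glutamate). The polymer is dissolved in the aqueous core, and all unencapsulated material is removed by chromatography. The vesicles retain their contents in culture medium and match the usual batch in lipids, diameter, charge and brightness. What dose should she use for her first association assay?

Use the established 1 µg/mL for four hours, and prepare the normal amount of lipid. Include untreated cells and empty liposomes as usual, subtract the untreated reading, and compare the two preparations directly. A signal near 40 times background is a reasonable expectation.

Poly(L-glutamate) calls for a different plan when it covers the outside of a liposome. Long chains packed densely and attached by one end probably form a hydrated brush, obstructing the binding that bare membranes already achieve. Association can then fall about tenfold with little change in charge, so the customary dose may be inadequate. Adsorbed over poly(L-arginine), the same polymer can raise association about tenfold. Both estimates rest on one ovarian cancer line, and some grafts help, as lipid-anchored hyaluronan can in liver cancer cells rich in its receptor, CD44. Each new coating therefore needs a comparison with bare particles in the intended cells.

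This student's polymer is enclosed in the core. Her cells meet the same lipid surface as before, so she has no reason to allow extra material for shielding.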